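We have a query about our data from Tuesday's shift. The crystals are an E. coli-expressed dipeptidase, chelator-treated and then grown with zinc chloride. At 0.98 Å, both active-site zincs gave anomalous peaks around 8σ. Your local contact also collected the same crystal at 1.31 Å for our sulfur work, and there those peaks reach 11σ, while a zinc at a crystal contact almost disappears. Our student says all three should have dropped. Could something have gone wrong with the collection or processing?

The collection and processing are probably fine, and the likeliest explanation is that your active sites mostly hold another metal. Your student is right about zinc: 1.31 Å is on the low-energy side of its edge at 1.283 Å, so its signal falls about fivefold. The contact site did just that, making it a good internal control.

Nickel, cobalt, iron, manganese and copper all give more signal at 1.31 Å than at 0.98 Å. I'd suspect nickel or cobalt if you used such a column, and otherwise iron or manganese from E. coli that survived chelation. Some zinc could still be mixed in.

- Today, compare the peaks with the sulfur peaks in each dataset, since sigma heights also depend on data quality.
- Next, request a fluorescence spectrum at about 12.7 keV on a back-soaked crystal, with a mother liquor blank. It takes minutes and shows which metals are present.
- To assign the sites, collect low-dose datasets about 50 eV either side of the candidate's edge (Mn 6.54, Fe 7.11, Co 7.71, Ni 8.33, Cu 8.98 keV). The peaks will collapse below the right one.

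If beamtime is far off, send the protein for ICP-MS. For the zinc form, chelate for longer, confirm removal and then reconstitute. Hold off depositing these sites as zinc, and check which metal your kinetics samples contained.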